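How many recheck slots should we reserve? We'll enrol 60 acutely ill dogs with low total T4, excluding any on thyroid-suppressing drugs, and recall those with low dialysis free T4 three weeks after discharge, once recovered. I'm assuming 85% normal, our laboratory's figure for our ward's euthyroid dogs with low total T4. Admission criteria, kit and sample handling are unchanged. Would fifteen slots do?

Drug effects won't swell the list, because you exclude treated dogs. You are, though, forecasting for a selected group from an existing percentage, which misleads when that percentage includes lower-risk individuals whom you won't enrol. Figures for all sick dogs do this by counting those with normal total T4, and would leave you short of slots. With low total T4, normal free T4 runs from 41% to 97%, differing between laboratories for unknown reasons, so everyone should check locally.

Your figure already is that check: it describes the same subgroup, ward and measurement conditions. Use it as it stands. Sixty times 0.15 gives nine expected recalls, and fifteen slots leave reasonable room for chance. Low free T4 during illness doesn't establish hypothyroidism, and your visit falls within the usual two to four weeks for retesting, so book as planned.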